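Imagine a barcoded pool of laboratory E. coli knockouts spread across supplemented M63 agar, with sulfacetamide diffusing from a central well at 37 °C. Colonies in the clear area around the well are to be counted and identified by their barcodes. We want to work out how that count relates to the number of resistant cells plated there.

A resistant cell is counted only once its colony becomes visible. Therefore:

count at time t = resistant founders × fraction visible by t + background at t.

For many antibiotics, that fraction has stopped rising by 48 hours. Sulfonamide-resistant colonies emerge slowly, so a zero then cannot establish that founders are absent. Waiting raises the fraction, and equally aged parent-only plates estimate the background. Seven days recovers mutants in practice, though neither the gain nor the minimum wait has been measured by direct comparison. Incubate both sets for a week, protected from drying, and then compare counts.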